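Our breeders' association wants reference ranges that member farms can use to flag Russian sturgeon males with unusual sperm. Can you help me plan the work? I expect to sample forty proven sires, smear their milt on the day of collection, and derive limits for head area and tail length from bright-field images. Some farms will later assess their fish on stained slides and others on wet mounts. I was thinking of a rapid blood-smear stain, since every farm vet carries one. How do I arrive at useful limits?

Settle the slide preparation before you collect any reference values, because its errors will be built into your limits. Diff-Quik, the usual rapid stain, swells fresh Russian sturgeon sperm heads at standard timing and markedly at a minute per solution. Your head limits would be too high, and a farm using wet mounts could flag normal males as small-headed. More sires or stricter timing would not remove that bias. Five-second dips avoid visible swelling but leave too little of the tail visible to measure, and eosin has much the same drawback.

1. Base the ranges on Spermac, which shows heads and tails clearly. Immerse smears in its fixative for 5 minutes and air-dry them at 37 °C for 15 minutes. Give them 1 minute each in A, B and C, washing under tap water every time, and air-dry again. Keep the entire sequence, as it differs from the rapid stains in more than its dyes.

2. Before the main collection, divide one sample among Spermac, the vets' stain and an unstained, unactivated mount viewed by phase contrast. Code the images and measure roughly 30 heads and tails from each.

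3. Use the unstained cells as the benchmark. Bigger heads suggest swelling, and shorter tails suggest missed or broken tips. Slightly smaller heads may reflect shrinkage during fixation, though drying and phase halos can also produce small differences.

4. Prepare all forty sires' slides with Spermac, calculate each male's mean head area and tail length, and set your limits from the spread of those means.

5. Print the protocol beside the limits, and state that they apply to fresh semen from this species. Have farms that use wet mounts compare a split sample with Spermac before applying the numbers, and ask every farm that stains to use the same Spermac procedure.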